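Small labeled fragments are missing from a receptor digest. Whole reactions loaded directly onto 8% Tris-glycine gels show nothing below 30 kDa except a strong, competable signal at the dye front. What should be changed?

Change the gel first. On 8% Tris-glycine, peptides below roughly 25 to 30 kDa run with the dye front, so your missing fragments are probably in that signal. Use a 16% Tris-Tricine gel with a 4% stack, adding a 10% spacer if you also want the larger pieces and 6 M urea if you expect fragments below 5 kDa. Start at 30 V until the sample enters the gel, then run at 100 to 150 V, with peptide markers, and stop before the front leaves. A 12% Bis-Tris gel in MES buffer is a convenient alternative down to about 5 kDa.

Because you load whole reactions, the front will also contain free probe and possibly labeled lipid. Competition favors a real fragment, but if the membranes were washed before digestion, specifically bound probe that never crosslinked would be competable too. Run undigested and no UV controls beside the digest, each with and without competitor. True fragments need both UV and protease. If free probe obscures them, precipitate an aliquot with four to six volumes of cold acetone, and check the supernatant as well, since small hydrophobic peptides can stay soluble.

If the signal depends on protease but still runs at the front on Tricine, you are probably overdigesting. Try tenfold and hundredfold less enzyme, sampling at 2, 10 and 30 minutes. Stop with an appropriate inhibitor before adding sample buffer, because several proteases remain active in SDS and rapidly attack the unfolded receptor. A more selective enzyme such as Lys-C may give larger pieces. If the fragments remain too small for gels, separate them by reversed-phase HPLC and follow the label.

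Small peptides also wash out during staining and pass through blotting membranes. Image, dry or slice the gel promptly, and for blots use 0.2 µm PVDF with a short transfer and a second sheet behind it.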